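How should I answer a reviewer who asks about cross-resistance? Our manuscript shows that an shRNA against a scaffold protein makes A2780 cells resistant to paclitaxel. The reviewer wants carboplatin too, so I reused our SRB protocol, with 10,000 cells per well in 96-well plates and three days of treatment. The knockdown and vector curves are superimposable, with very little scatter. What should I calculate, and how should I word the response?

Run a longer exposure before replying. Curves that coincide at 72 hours can be far apart at 120, even by an order of magnitude. The probable explanation is that carboplatin damages DNA slowly and cells arrest before dying, so early SRB staining includes cells that will never recover. Low scatter cannot reveal this, and your paclitaxel result vouches for the schedule only with paclitaxel.

1. Set up 72- and 120-hour treatments from the same cell suspensions, with knockdown and vector cells in both. Do at least three independent experiments. This comparison matters most.
2. Reduce your seeding, starting with 2,500 to 5,000 cells per well, and verify that untreated wells are still growing at the end. Fix a spare plate when you add drug.
3. Add concentrations below your present range, because the IC50 will probably move down.
4. Divide each line's readings by its own untreated readings for that day. Fit the curves and calculate IC50(knockdown)/IC50(vector) within each experiment. Take the mean and confidence interval of the log ratios, then convert back.
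5. See whether different growth rates account for any late gap. Compare GR = 2^[log(T/T0)/log(U/T0)] − 1 between lines, where T is the treated signal, U is the untreated signal, and T0 comes from the spare plate.
6. If the ratio changes with duration, confirm it with PARP and caspase-3 cleavage at the later time, or with colony formation after washout to test lasting survival. An arm washed at 72 hours and read at 120 helps distinguish extra exposure from extra waiting.

Give the reviewer each ratio with its exposure time. If both comparisons overlap, say that you found no detectable effect at 72 or 120 hours. If you cannot repeat the assay, state that longer exposures were untested and avoid calling the resistance paclitaxel-specific.

The evidence for masking is thin, and neither its size nor the best duration is universal. Some carboplatin differences do appear within three days. You need the extra plates because your answer would otherwise rest on an early negative.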